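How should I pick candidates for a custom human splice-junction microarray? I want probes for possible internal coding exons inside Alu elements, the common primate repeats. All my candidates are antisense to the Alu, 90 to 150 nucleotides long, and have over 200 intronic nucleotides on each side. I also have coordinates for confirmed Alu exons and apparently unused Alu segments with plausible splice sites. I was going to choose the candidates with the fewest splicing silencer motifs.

Measure silencer coverage relative to the neighboring introns, starting with your confirmed and unused Alu segments. For human internal coding exons against repeat-free look-alikes, this beats exon-only scoring by roughly ten accuracy points.

Using the combined silencer hexamer list, ESScomb, find the covered fraction of the transcript-sense exon, minus 3 nucleotides per end (De). Do likewise for 100 intronic nucleotides per side, pooled, skipping 20 upstream and 6 downstream (Di). Score (De − Di) / max(De, Di), or zero if both are zero.

Scores below −0.216 normally favor an exon, but unused human antisense Alu segments of 80 nucleotides or more pass that cutoff on average. Real Alu exons score lower still. Match your two reference groups for length and splice-site strength, then compare held-out ROC areas for De, Di, this score and logistic regression on De and Di. If the score holds up, first try ranking candidates against the unused segments.

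A commenter asks, "Can I count on that picking the right ones?"

No, its accuracy for these Alu candidates is unsettled. Keep De if flanks add nothing, and otherwise choose probes using the best score with a cross-validated cutoff.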